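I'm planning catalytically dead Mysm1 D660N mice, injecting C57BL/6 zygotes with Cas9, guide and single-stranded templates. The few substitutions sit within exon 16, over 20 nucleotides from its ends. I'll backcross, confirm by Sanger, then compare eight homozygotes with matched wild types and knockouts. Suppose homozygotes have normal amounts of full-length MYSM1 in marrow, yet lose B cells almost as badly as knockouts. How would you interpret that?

One alternative to lost catalysis is that the edits disturb splicing, since exonic substitutions can damage an enhancer or create a cryptic site. To explain a nearly knockout phenotype, however, this would have to remove most of the correctly spliced message. The edits lie well clear of the splice junctions, and normal amounts of full-length protein in marrow argue directly against such a loss. A small in-frame deletion could escape notice on a blot, but it would need to be the dominant product, which is unlikely. RT-PCR across exon 16 would settle that cheaply.

An off-target mutation is also improbable as an explanation, because it would have to persist through backcrossing and happen to reproduce the Mysm1 knockout's B cell defect.

The result therefore indicates that B cell development or maintenance depends largely on MYSM1's deubiquitinase activity, and that the protein's presence alone is insufficient. The slightly milder phenotype, if real, could reflect a small non-catalytic contribution or residual activity. These whole-animal comparisons do not establish whether catalysis is needed in B cells themselves, their progenitors or supporting cells.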